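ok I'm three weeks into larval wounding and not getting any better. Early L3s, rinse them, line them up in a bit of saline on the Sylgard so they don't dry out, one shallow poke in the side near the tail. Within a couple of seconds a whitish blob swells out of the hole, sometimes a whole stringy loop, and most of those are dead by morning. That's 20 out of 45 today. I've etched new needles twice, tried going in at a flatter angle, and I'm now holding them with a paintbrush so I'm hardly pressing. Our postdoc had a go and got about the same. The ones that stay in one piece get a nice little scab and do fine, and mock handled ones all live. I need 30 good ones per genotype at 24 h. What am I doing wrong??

My bet is the saline, especially as your postdoc gets the same result. The blob is fat body and the loop is gut. Larvae are pressurized, and in saline these often burst out even with a fine needle.

In order, I'd try these:

- Wound them under mineral oil, which helps keep the organs in. Put rinsed larvae in 50 µl on a stack of about eight parafilm sheets and poke at your usual site, making sure oil covers it.
- Relax them. Leave them in the oil on ice for ten minutes before moving them to moist food. The cold probably limits squeezing while the wound starts to seal. Oil and chill the mocks too.
- Move the wound. Try a dorsolateral spot nearer the middle, avoiding the heart and tracheal trunks, with only the tip going in.

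How much you'll gain is uncertain, so next session do 15 in saline, 15 in oil and 15 in oil with chilling, all with the same needle. Count blobs after ten minutes and survivors the next morning. If neither helps, check needle depth, then change the site. If that fails too, pinch wounding with blunt forceps leaves the cuticle intact, though it won't suit you if you need a scab.

Even at today's rate, 60 to 65 per genotype should give you your 30. Discard any with blobs immediately, and note the fraction per genotype in case you're selecting them differently.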